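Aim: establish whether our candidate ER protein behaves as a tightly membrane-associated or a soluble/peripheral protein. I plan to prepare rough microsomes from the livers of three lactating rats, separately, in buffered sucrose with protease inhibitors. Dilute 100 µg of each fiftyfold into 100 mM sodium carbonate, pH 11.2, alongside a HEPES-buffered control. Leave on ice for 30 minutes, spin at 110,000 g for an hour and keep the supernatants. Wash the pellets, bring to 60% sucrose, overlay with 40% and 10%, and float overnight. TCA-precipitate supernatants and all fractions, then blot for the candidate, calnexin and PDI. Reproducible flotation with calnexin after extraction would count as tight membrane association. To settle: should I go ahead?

Consider what a microsome goes through on entering carbonate. Fiftyfold dilution leaves little of the original buffer, so the pH should stay near 11. The vesicle opens, luminal proteins escape, and ribosomes and most peripheral proteins come off, while proteins anchored in the bilayer generally remain. Thirty minutes on ice should allow this while limiting proteolysis and alkaline damage.

Could a released candidate rebind when the pH falls? We separate the supernatant while it is still alkaline and then wash the pellet, so little free protein remains to do so overnight. It might instead unfold, aggregate and pellet, imitating a membrane protein. Flotation addresses that, because protein aggregates should stay in the dense load while membranes rise. Trapping inside unopened vesicles would show up as PDI floating with calnexin.

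We should also ask whether the membranes can rise through 40% sucrose, whose density is roughly 1.15 to 1.18 g/mL. Stripped membranes should reach the boundary with the 10% layer. The HEPES control retains its ribosomes and may stay lower, but we blot every fraction and locate the membranes with calnexin, so that difference need not mislead us.

Liver from lactating animals is active in lipid metabolism, so a candidate might conceivably float on luminal lipoproteins. Those should mostly be released by carbonate and removed with the first supernatant. Conversely, a weakly hydrophobic anchor might be partly extracted, but the saved supernatants would reveal that split. Finally, carbonate resistance cannot prove that a protein spans the bilayer, and our stated conclusion claims only tight association.

I would go ahead as planned. I am fairly confident that the risks of aggregation, trapping and rebinding are covered, and that reproducible flotation with calnexin, with PDI released, would support tight membrane association.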